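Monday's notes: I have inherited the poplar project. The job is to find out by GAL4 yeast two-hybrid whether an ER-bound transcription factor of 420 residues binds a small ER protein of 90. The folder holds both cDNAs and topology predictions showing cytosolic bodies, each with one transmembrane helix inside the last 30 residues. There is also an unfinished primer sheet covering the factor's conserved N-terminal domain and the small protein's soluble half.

Those terminal helices make both proteins tail-anchored, and the primer sheet discards them. If that region binds or aligns the partners, I could get a wholly false negative. Anchored fusions can work selectively with GAL4, so I'll build full-length baits and preys first, tagged N-terminally and retaining their own stops.

Precedent is slim, so I'll also end each protein just before its helix and test those deletions singly and together beside the intact pair. Empty vectors will check autoactivation, and an unrelated ER tail-anchored protein will check stickiness.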